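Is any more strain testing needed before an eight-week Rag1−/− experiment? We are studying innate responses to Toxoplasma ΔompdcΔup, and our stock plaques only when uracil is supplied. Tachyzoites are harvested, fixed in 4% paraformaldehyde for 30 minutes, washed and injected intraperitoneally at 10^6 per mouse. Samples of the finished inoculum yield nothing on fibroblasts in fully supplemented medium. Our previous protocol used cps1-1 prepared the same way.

Most people would culture the finished inoculum with uracil and proceed if nothing grew, and that is right here. Extra testing matters when a live auxotroph is held back only by its nutrient requirement. Traces in the host may then support slow growth, so you would compare its uracil threshold with that of a strain those mice tolerate. Your parasites are fixed, and no amount of uracil can rescue dead cells. Keep your viability check for each batch, wash out the fixative thoroughly, and go ahead with routine welfare monitoring.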